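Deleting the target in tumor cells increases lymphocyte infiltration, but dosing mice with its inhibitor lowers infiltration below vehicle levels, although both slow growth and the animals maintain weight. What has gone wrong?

Possibly nothing. The knockout removes the target only from tumor cells, while the drug also reaches the host, so they can slow growth for different reasons. My best bet is that lymphocytes need the target, or something else the compound hits, to proliferate or enter tumors. Growth could still slow through a direct effect on tumor cells, and stable weight doesn't exclude immunosuppression. This varies by compound and model, so check yours.

The quickest test is to stimulate dye-labeled mouse T cells with anti-CD3/CD28 for three days across concentrations spanning your unbound plasma exposure, reading division and viability. Also count lymphocytes in blood, spleen and draining nodes from dosed mice. Losses everywhere suggest systemic suppression, whereas normal counts point toward trafficking or local expansion. If T cells are affected, try a lower dose or four days on and three off, confirming that you still inhibit the target in tumors.

Off-target activity is next, especially anything that harms dividing cells, such as topoisomerase inhibition. Compare a structurally unrelated inhibitor, and delete the target in T cells. If the drug still suppresses those cells, you need a cleaner compound. A third possibility is that losing the protein differs from blocking its activity. Rescue the knockout with wild-type or catalytically dead protein. If both reverse the infiltration, a scaffolding function is likely and a degrader may suit you better. If neither does, suspect a clonal artifact or Cas9 immunogenicity.

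For the next mouse study, I'd give vehicle or inhibitor to mice bearing knockout or matched Cas9 control tumors, with eight to ten per arm. If the drug erases the extra infiltration in knockout tumors, it is acting through the host or another target. Run Rag2-deficient hosts alongside. If the knockout's benefit vanishes there but the drug's persists, the drug works without T and B cells. Until both immune dependence and infiltration match, base mechanistic claims on the genetics and hold off on checkpoint combinations. Should no schedule spare lymphocytes, tumor-directed delivery is the fallback.

Before ordering mice, confirm that the drop holds as cells per milligram in similarly sized tumors, ideally around treatment day five, because a myeloid influx can lower lymphocyte percentages without changing their numbers.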